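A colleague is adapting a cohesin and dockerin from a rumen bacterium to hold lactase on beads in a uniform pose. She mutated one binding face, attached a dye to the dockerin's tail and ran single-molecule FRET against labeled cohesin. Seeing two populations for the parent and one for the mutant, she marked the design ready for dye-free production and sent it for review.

Most people would first record more molecules, but that only measures the labeled protein more precisely. A tail dye can weaken one pose, sparing both parent peaks while making a feeble mutation look decisive. On the beads, that pose could still predominate.

She should test the mutant with and without dye by an independent method, such as single-molecule pulling if the poses differ mechanically. Comparing the odds f/(1−f), where f is that pose's fraction, reveals the dye's contribution. Approval should rest on the dye-free fraction.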